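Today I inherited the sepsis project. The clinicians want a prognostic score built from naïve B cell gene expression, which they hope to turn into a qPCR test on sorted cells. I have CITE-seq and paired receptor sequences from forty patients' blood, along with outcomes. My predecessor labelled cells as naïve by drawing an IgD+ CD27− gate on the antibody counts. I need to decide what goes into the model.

A gate drawn on these antibody counts can hold something like three memory cells in ten, and disease can move that fraction. My score could end up measuring cell mixture. It might then fail on fluorescence-sorted cells, which seem considerably purer for reasons nobody has established. Reports conflict, so I need our own number.

Replotting IgD and CD27 would be circular. Instead, I'll count each gated cell's receptor mutations and read them alongside isotype and transcriptome. A heavily mutated IgM cell may well be memory, while a stray mutation or two won't convince me.

For each patient, I'll calculate purity as true naïve cells in the gate divided by all gated cells, then plot it against outcome. If they track together, I'll rebuild the score using verified naïve cells and see which genes survive.

For the eventual sort, CD20, CD21 and CD24 gates stay in reserve unless receptors reveal contamination there too. They have only been tried computationally, would shrink our yield, and wouldn't free me from checking for disease confounding.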